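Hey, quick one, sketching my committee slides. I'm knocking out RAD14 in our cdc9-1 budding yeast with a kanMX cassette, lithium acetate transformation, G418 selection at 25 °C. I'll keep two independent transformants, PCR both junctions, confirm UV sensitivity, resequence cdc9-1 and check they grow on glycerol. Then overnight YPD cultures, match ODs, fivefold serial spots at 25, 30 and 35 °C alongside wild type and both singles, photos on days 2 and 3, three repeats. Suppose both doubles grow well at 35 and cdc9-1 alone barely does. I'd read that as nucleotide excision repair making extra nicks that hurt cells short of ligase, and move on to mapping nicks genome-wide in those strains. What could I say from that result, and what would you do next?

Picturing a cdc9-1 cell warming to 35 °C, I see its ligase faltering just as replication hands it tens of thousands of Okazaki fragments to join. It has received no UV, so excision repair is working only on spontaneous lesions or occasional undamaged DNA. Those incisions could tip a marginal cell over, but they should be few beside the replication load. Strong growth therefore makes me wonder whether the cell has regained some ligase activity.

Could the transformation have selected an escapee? Keeping two transformants feels safe because the same rare accident should not happen twice. That assumes nothing favors the accident. Here, a ligase defect raises the mutation rate, and cells that regain ligase may outgrow their neighbors even at 25 °C. Both isolates face that selection, and both could also inherit a suppressor from the parent culture. Resequencing cdc9-1 would miss a change elsewhere that stabilizes the protein, while your other checks only confirm the knockout and working mitochondria. If ligase is restored, you would be mapping nicks in cells that are no longer short of it.

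On the slide, I would say only that two rad14Δ isolates grow at 35 °C, cause unknown. Before mapping, grow wild type, cdc9-1 and those same isolates at 25 °C, shift to 35 °C for about three hours, and immunoblot Cdc9 with a loading control. More protein than in cdc9-1 would undercut the nick model, whether a suppressor or the deletion caused it. Also add RAD14 back beside an empty vector, since an unchanged blot cannot exclude every suppressor. Map only if Cdc9 stays low and add-back restores temperature sensitivity.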